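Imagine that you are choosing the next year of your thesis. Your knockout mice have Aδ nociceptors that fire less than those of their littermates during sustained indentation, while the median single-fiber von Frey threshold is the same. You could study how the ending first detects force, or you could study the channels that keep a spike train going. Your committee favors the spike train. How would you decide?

That preference rests on threshold being normal, so ask what you actually measured. A filament set is a staircase, with each stair about one and a half to two and a half times the last. Every fiber gets rounded up. A fiber can need half again as much force and still land on the same stair, and that hidden rise would also cost it spikes.

Before you commit the year, put a feedback-controlled probe on the most sensitive spot and raise the force smoothly. Start with 0 to 100 mN over 10 seconds, using the same tip and rate in both genotypes. The force at the first evoked spike is your threshold. Call it spared only if the confidence interval for the difference rules out a shift you would care about.

Then replot step firing against force minus each fiber's threshold. Merging curves point you toward how firing begins. A persistently shallower slope makes your committee's project more reasonable.

We have only indirect evidence that ramps detect more, so run filaments on those same fibers and compare.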